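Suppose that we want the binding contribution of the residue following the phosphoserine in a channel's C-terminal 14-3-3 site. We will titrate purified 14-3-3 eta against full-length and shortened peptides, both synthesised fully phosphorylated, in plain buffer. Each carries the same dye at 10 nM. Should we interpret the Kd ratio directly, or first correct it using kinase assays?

Ligand depletion is a common worry, but 10 nM peptide is far below the micromolar Kd expected for the shortened tail.

The design does assign a deletion's whole effect to one function, which misleads if the readout also needs something else that was damaged. Likewise, replacing a bacterial kinase's tail tyrosines to prevent phosphorylation probably also breaks a subunit contact, confusing the interpretation.

In cells, this channel deletion impairs phosphorylation as well as binding, making a modest affinity loss resemble a knockout. That confusion requires enzymes to determine how much tail carries phosphate. Here, synthesis has phosphorylated both peptides completely, and no kinase or phosphatase is present.

Interpret the ratio directly. Titrate from 1 nM to 100 µM protein, fit each curve, and divide the shortened peptide's Kd by its parent's. Expect roughly 3 to 25, and attribute that whole change to binding.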